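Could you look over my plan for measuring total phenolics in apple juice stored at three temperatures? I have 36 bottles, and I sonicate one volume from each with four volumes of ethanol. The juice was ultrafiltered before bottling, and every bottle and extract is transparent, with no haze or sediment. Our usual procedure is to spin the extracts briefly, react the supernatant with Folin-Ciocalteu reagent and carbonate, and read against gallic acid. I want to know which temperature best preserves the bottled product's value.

Your usual procedure is suitable. The order of clarification matters when an extract is cloudy, because spinning or filtering can remove particles carrying reactive material. In that case, you would develop the colour first and filter just before reading. Your juice was ultrafiltered, however, and has stayed clear through both storage and ethanol addition. There are no solids for the spin to discard, so you have no reason to change the order.

Go ahead with the brief spin, dilute into the calibration range, and give every tube the same reaction time. Prepare standards and reagent blanks with matching ethanol content, and read at 760 nm. Include a sample blank without colour reagent, since stored juice can brown, and check that two dilutions agree.

Calculate gallic acid equivalents as dilution factor × (blank-corrected absorbance − intercept) / slope, remembering the fivefold dilution during extraction. Compare temperatures with bottles as your replicates. When interpreting a decline, bear in mind that Folin also responds to ascorbate, which can degrade in storage.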